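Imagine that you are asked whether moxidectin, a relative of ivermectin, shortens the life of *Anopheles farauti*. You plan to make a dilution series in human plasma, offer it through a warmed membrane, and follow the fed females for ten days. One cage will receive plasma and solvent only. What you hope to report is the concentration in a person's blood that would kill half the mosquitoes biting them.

Every point on a curve like this comes from mosquitoes swallowing a drug in some particular liquid. The deaths you count belong to that whole combination of insect, drug and meal.

We know the meal matters for ivermectin. Put a concentration near the LC50 into human plasma, and you kill fewer *An. dirus* than you would with whole blood. Do it with *An. minimus*, and you kill more. Would your solvent cage alert you? It would not, since those mosquitoes feed about equally well on either meal and survive similarly without the drug.

Whether moxidectin behaves this way in *An. farauti* is an open question, so you can neither assume plasma is safe nor borrow another species' correction. Start with fresh, unfrozen whole blood, adding one volume of hundredfold working solution to 99 volumes of blood.

If you want plasma for later work, divide one cohort between the two meals at the same final concentration near the LC50. Include drug-free controls, run three replicates and compare ten-day mortality. Until that calibration is done, build your curve on fresh blood.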